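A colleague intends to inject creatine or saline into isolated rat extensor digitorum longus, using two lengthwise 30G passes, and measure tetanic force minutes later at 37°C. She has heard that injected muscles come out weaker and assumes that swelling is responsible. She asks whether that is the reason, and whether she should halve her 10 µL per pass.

Maximal specific force does fall by about 30%, but halving the volume won't prevent it. Dry passes cause the same loss, and her saline adds nothing detectable. The track may disable the oblique fibers it crosses, though gripping or stretching could contribute.

She should plan on 70% of uninjected force, add time-matched untreated and needle-only groups, and compare creatine with identically injected saline. If she needs more force, she should add a handling-only group. If that group weakens, she should try gentler handling first, and otherwise try fewer or shorter passes.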